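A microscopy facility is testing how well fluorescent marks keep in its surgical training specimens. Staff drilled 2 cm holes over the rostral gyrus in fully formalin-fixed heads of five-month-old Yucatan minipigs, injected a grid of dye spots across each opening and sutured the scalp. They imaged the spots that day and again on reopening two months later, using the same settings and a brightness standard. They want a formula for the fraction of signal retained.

Each reading arises from the dye remaining, multiplied by the fraction of the spot in view, plus background. In a living young pig, that fraction can fall to zero laterally as the skull remodels over a few months, which is the reason for injecting medially. These heads were fixed before drilling, so their bone cannot remodel, and the fraction cancels between sessions. Retention is therefore (final reading − final background) / (initial reading − initial background), with each session scaled to the standard. Use the whole grid, including its lateral spots.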